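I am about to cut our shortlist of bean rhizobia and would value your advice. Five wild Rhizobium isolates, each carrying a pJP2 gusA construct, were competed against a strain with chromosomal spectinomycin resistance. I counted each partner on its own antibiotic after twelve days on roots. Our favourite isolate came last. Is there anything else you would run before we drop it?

Check plasmid retention in all five, each grown alone on beans for twelve days without antibiotic. Plate nonselectively, then patch 100 or more colonies onto tetracycline and record the fraction that grows.

Even with RK2 par genes, pJP2 is easily lost from some wild isolates. If only half the cells keep it, your plates will make an equal competitor look twofold worse.

Wherever you find loss, plate the mixtures without antibiotics, identify doubly sensitive colonies by strain-specific PCR, and recalculate. Drop your favourite only if it still trails once its unmarked cells are counted.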